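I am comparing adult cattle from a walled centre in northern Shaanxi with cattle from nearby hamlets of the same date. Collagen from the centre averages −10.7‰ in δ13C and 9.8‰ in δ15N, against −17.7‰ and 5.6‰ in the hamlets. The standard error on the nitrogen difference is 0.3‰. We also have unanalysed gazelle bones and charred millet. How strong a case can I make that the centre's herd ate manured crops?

You may have a good case, but quoting the whole 4.2‰ could overstate it. The centre's cattle ate much more C4 vegetation, and even wild C4 herbs can carry higher δ15N than the C3 herbs around them. Build your argument on what remains after allowing for this.

Begin by choosing the natural offset, D. For semi-arid northern China, 2.3‰ is a reasonable placeholder, with about 1–5‰ covering different species. Replace it when you can with C4 minus C3 differences from shared, unmanured plots, weighted towards cattle forage.

Now estimate diets. If pure C3 and C4 feeders have collagen values of −20.5‰ and −6.5‰, the C4 fraction is f = (δ13C + 20.5)/14. That gives 0.20 for the hamlets and 0.70 for the centre. Should C4 forage contain r times as much nitrogen as C3 forage, use rf/(rf + 1 − f) instead.

Multiply D by the difference in fractions and subtract. Wild plants predict 2.3 × 0.50, or about 1.2‰, so approximately 3‰ is left unexplained.

Then see whether that survives less favourable assumptions. An amaranth-rich diet with D at 5‰ leaves 1.7‰. Setting D to 1‰, zero and −1‰ leaves 3.7‰, 4.2‰ and 4.7‰. For a full interval, repeat the calculation many times while drawing D, the fractions and the observed difference from their uncertainties.

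Analyse the gazelle as well. Researchers have not found this offset everywhere, and it can reverse, so check it by regressing gazelle δ15N on C4 fraction. If their diets vary enough, the slope gives you an ancient, local D. The millet will show whether the crop was enriched enough to supply the excess.

If the interval stays above zero, report enrichment beyond that expected from wild C4 intake. Manured fodder is then a candidate, though you must still consider drier pasture, grazing on dunged ground and physiological stress.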